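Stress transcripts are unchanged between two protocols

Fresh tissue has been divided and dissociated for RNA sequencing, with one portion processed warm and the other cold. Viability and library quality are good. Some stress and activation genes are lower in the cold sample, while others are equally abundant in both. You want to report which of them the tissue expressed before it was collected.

Neither sample escaped dissociation, so the comparison has no intact baseline. Cold dampens transcription but can still permit heat shock expression and trigger genes of its own. Record the shared transcripts as being of unresolved origin. Immediately homogenized tissue is a better reference, although its cell mixture differs.

To identify induced genes, include 10 mM 4-thiouridine in light-protected dissociation buffers for about 30 minutes. Prepare an unlabeled dissociation and, where practical, a homogenate from intact animals labeled for an equal period. Alkylate with iodoacetamide, quench with DTT, and sequence. After excluding poor base calls and genetic variants, calculate each gene's T-to-C conversions per reference T sequenced. Examine genes at least five standard deviations above the mean for all genes. Those elevated only in labeled dissociations were probably induced, while those also elevated in intact animals may turn over fast.

Support for the cold response comes from a single system, so replicate both protocols in your tissue. Labeling is partial, and an unlabeled molecule is not necessarily an old one.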